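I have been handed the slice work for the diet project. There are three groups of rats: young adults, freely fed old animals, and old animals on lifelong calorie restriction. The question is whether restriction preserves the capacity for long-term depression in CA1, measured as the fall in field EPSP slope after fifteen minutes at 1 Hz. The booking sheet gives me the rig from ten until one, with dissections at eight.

I need afternoons instead. Slices take hours to express this depression fully, and old ones take longer, so my morning slot could show an ageing deficit that fades later. A diet that merely shortened the lag would then seem to preserve capacity. I will start trains 5–7 hours after dissection, balanced across groups. Those hours come from one lab, and I cannot assume they suit restricted rats. First I will plot depression against time since dissection and make sure all three groups have stopped rising before I compare them.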